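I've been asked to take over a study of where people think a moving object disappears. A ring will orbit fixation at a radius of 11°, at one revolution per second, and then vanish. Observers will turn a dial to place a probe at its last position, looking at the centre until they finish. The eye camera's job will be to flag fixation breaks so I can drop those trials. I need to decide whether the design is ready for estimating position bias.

Saccades aimed at a revolving target land inside its orbit, even at speeds attention can follow. If I were measuring landing points, I would therefore pilot a ceiling near 20°/s against stationary trials.

But my positions come from the dial. The camera only tells me which trials to reject, so saccadic undershoot has no route into the judgments I keep. I have no reason to slow the ring on that account. I'll retain one revolution per second, remove fixation breaks, and estimate bias from the dial settings as planned.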